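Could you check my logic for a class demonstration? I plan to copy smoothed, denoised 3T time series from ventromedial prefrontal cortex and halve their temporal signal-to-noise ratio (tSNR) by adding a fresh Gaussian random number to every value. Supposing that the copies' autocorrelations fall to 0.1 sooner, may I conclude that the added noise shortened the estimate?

Reading a score across levels of data quality takes care, because defects can contribute in unexpected ways. A protein gel can seem weakly bonded when bubbles are probably what softened it. In real scans of your region, low tSNR can accompany longer decay and mimic slow neural activity. Labs get mixed results, so a neural claim needs that checked, tSNR regressed out and the remainder replicated.

To lengthen decay, however, noise must persist between frames, as noise near the sinuses probably does. Yours is drawn afresh each time. It adds variance without adding expected covariance at nonzero lags, so the autocorrelation shrinks and reaches 0.1 earlier. Run the demonstration as planned and draw that conclusion.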